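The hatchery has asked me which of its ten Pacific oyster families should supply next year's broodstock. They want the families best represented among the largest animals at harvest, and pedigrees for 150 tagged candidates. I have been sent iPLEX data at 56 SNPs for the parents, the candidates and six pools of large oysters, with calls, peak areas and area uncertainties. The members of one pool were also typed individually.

My ranking will depend on how I turn peaks into proportions. Absent alleles often get a small area, so raw ratios would drag homozygotes inward and could credit families with alleles that aren't there.

1. I'll start by subtracting, in every individual and pool: x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can tighten homozygotes markedly while barely disturbing heterozygotes.

2. I'll mark assays missing where x + y is under about 3, tuning that on the uncalled assays and keeping those with adequate signal. Remaining negatives become zero.

3. I'll calculate p = atan2(y, x)/(π/2) in radians, then its mean and standard deviation for each SNP and genotype from all called oysters.

4. Subtraction is supported only by cluster plots from one panel, so I need to plot sqrt(x² + y²) against p with and without it. I'll also watch for rare alleles being erased.

5. For each individual, I'll evaluate the three normal densities at p and scale them to sum to one, giving genotype probabilities for parentage.

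6. For pools, I'll interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping beyond the ends. I need all three anchors because BB can sit near 0.75, which no heterozygote correction repairs. The pool with typed members gives me a check.

7. I'll fit pool frequencies to each family's parental mean frequencies by nonnegative least squares and rescale contributions to total one. Each SNP's weight is the squared Welch t between the clusters bracketing the pool: (m₁ − m₂)²/(s₁²/n₁ + s₂²/n₂).

8. I'll repeat parentage with a 1% genotype error rate, since tight clusters let one conflicting SNP overturn an assignment. Neither model is established as better, but I should allow for error if heterozygotes sometimes lose a peak.

With 56 SNPs, contributions will be rough, so I won't separate closely ranked families.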